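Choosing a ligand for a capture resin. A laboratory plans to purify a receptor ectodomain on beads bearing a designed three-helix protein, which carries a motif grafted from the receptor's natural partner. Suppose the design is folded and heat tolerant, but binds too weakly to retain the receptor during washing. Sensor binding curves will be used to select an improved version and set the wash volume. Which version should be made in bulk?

The wash volume depends on the ligand's binding, so settle the ligand first. It is tempting to reinforce only the motif and to assume that crosslinks elsewhere affect durability alone. That can discard the best candidate. One far-end disulfide in a designed three-helix bundle is known to raise apparent affinity more than tenfold and to surpass pairs near the motif, despite a parent melting near 70°C. Other distant pairs have to earn their place by measurement.

Provided the interface is complete and the buffers are non-reducing, proceed as follows.

1. Design several single-disulfide variants across the bundle, at bonding distance and clear of receptor contacts. Include a scaffold-only pair linking the far ends of the motif-bearing helices.
2. Purify each monomer and check it on a non-reducing gel.
3. Titrate every variant against the receptor, with the parent for comparison and the natural partner as positive control.
4. Confirm the leading affinity in solution, and rerank there if the advantage disappears.

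Scale up the tightest binder, and develop the washes with that exact variant.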